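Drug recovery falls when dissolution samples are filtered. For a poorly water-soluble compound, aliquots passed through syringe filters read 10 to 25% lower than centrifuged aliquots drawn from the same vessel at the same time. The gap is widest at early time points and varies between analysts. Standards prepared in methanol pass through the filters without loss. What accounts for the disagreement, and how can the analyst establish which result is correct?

The likeliest cause is adsorption of dissolved drug to the filter. A membrane binds a limited amount, so dilute early samples lose proportionally most, and analysts who discard different volumes get different results. Methanol suppresses this binding, so those standards don't validate the filter.

The alternative is that the centrifuged results are high, because fine particles remain suspended or keep dissolving during the spin. That error is also greatest early, and both can occur together.

To separate them:

1. Prepare particle-free solutions in dissolution medium at the earliest and final sample concentrations, staying below saturation and using no more than about 1% organic solvent.
2. Filter each, collecting successive 1 mL fractions up to 10 mL, and compare with unfiltered solution. Low recovery that climbs towards 100% demonstrates adsorption and gives the discard volume.
3. Centrifuge the same solutions, and hold some in the syringe alone, to check for losses to plastic.
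4. Centrifuge real early samples immediately and after a 15 minute wait, and respin some supernatant. A rise with waiting shows continued dissolution, while a fall on respinning suggests particle carryover. Keep samples near 37 °C to avoid precipitation.

If the filter loses drug and the centrifuge checks are clean, trust the centrifuged values. If filter recovery is complete and the centrifuged values shift, trust the filtered ones.

For adsorption, compare hydrophilic PTFE, regenerated cellulose and hydrophilic PVDF, as nylon often binds strongly. A smaller diameter also helps. Use 0.45 micrometre pores, or 0.2 for very fine drug, and require 98 to 102% recovery at the lowest concentration. Write the filter, discard volume (often 3 to 5 mL) and immediate filtration into the method. Add any organic diluent only after separation, or it will dissolve suspended drug.

If no filter passes, use a short, fixed, warm centrifugation, or measure in the vessel with a fibre-optic UV probe.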